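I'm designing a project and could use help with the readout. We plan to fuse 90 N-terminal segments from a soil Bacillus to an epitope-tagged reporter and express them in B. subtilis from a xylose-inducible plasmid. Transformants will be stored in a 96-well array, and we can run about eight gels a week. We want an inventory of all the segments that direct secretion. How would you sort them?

With many samples and limited gels, you'll want a cheap first pass, yet an inventory depends on what that pass rejects. In any staged search, false hits get caught at follow-up, while missed cases stay missed because nobody returns to them.

The natural first pass here is a colony blot, and any secreting clone without a halo would vanish from your inventory. Shigella type III reporter screens suffer such losses even when the fusion is expressed and the controls work. Since the reason hasn't been identified, whether Bacillus does the same has to be tested.

Use colonies to collect the easy positives, with a leaderless reporter for comparison, and spend your gels on every clone that lacks a halo. Induce liquid cultures and harvest them in exponential phase. Run each pellet next to its supernatant, concentrated about 25-fold to begin with. Reprobe for a cytoplasmic protein, since B. subtilis lyses readily, and for a native secreted protein to show that export is working.

Score the released reporter as a share of the total, after dividing out the concentration factor. There is no validated cutoff, so include known secreted and non-secreted fusions. Leave clones with failed expression or controls unresolved, reject those giving only a trace from a very large pool, and add those releasing a clear share.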